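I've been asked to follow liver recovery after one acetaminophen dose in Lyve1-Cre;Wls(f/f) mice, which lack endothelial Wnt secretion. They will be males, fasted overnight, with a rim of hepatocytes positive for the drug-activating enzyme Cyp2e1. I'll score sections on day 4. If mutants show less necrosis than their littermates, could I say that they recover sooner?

I'd be assuming that something happened because part of its machinery was there. That tends to overcount, since later requirements can fail unseen. Gene editors find this when a separately driven reporter glows in cells that make almost no corrective protein.

My reporter is the Cyp2e1 rim, and my unverified outcome is cell death. If less tissue dies, I'll mistake resistance for recovery. With a single carbon tetrachloride dose, these mice can show no detectable injury despite that rim, possibly through insufficient activation. For acetaminophen it's only a suspicion. Even with carbon tetrachloride, other zonation mutants have reduced or unchanged injury.

So I'll pilot both genotypes, measuring serum ALT and AST at about 6 and 24 hours, and necrosis at 24. For repair itself, I'll switch to Cdh5-CreERT2, injure first and then give three daily tamoxifen doses, with Cre-only controls handled identically. That should equalise the starting damage, which I'll confirm before comparing recovery.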